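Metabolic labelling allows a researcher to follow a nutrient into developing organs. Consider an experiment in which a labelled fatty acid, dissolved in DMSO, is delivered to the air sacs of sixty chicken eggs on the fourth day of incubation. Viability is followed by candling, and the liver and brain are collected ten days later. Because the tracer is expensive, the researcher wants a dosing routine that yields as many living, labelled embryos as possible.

An early embryo floats uppermost on the yolk, whichever way the egg is held. With the blunt end up, it lies just below the air sac and any DMSO placed there. This probably explains reports that even minutes upright increase mortality. Standing the eggs to let the tracer soak in therefore risks wasting both embryos and label.

Complete each egg separately, with solutions, labels and melted wax prepared beforehand. After disinfecting and drilling, pipette 20 µl onto the unbroken inner shell membrane. Close the hole and lay the egg flat immediately. Record keeping and the next egg come afterwards. Continue incubation horizontally at 37.5°C and 60% humidity, turning every six hours.

This precaution comes from practice and lacks controlled confirmation. Rehearse with plain DMSO alongside uninjected eggs before spending tracer. If losses greatly exceed one in ten, review upright delays and membrane punctures before cutting the volume. Then measure the label in a few embryos, because a compound may cross the membrane poorly even when survival is excellent.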